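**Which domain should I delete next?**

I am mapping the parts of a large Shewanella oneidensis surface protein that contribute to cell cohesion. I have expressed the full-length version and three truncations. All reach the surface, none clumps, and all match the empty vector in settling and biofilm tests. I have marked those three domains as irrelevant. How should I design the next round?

Settling and biofilm readings can stay flat even when a protein makes packed cells harder to separate, so you haven't excluded any domain yet.

Before cloning more, spin down all five strains at equal density. Leave the pellets whole in their liquid, roll them at 33 rpm, and track OD600 near the top for 120 minutes in three independent runs. Smaller curve areas mean slower release. If the full-length protein slows release, look for truncations that lose this effect. The assay is only lightly tested, so check that vector-only pellets disperse gradually.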